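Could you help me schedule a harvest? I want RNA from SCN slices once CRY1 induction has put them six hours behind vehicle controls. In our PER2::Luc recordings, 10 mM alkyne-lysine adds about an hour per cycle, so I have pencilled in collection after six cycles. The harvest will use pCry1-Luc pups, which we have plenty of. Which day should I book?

Waiting six cycles could leave your slices nearly twelve hours behind. Your estimate comes from mice in which CRY1's partner PER2 is fused to luciferase, and pCry1-Luc slices, with native PER2, can lengthen up to twice as much. Provisionally assume 1.7–2 h per cycle. Dividing six hours by that gives three to three and a half cycles, so book days three and four. The evidence for this adjustment is thin, so first pilot both lines with one virus batch, then time the harvest from the live traces.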